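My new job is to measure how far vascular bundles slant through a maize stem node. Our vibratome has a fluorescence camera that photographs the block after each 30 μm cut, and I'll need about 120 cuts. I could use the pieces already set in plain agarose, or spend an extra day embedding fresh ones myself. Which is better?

I'll be reading slope from sideways movement between successive images. Anything that steadily moves the images produces the same signal, and aligning on the specimen would remove true slope along with false. Serial two-photon stacks can creep a few hundred microns, mostly one way, probably because of the blade. I can only suspect that on our rig, but it would make straight bundles seem to veer together, and the existing blocks offer nothing to check against.

I'll embed fresh pieces, because then I can include fluorescent agarose spheres, whose slices are concentric. Beads of 90 μm suit 15 μm cuts, so I'll try about 180 μm, aiming for a few hundred per image. From their matched centres I'll solve for all the image offsets simultaneously. Plotting these against depth should show whether our rig creeps along the cutting direction, and I'll subtract them before measuring any bundle.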